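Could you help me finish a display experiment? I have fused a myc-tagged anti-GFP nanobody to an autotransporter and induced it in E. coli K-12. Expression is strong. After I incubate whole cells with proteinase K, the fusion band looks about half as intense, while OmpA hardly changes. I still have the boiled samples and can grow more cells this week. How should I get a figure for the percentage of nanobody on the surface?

First reprobe those samples for a soluble periplasmic protein such as SurA. A difficult fusion can weaken the envelope and let protease reach internal protein. OmpA can stay about 90% intact while nearly half of the SurA disappears, so your result could occur with little or no display. For now, exposure is undetermined.

Here is the plan for fresh cultures.

1. Induce replicate cultures and divide each in two. Give one portion 100 µg/ml proteinase K for 30 minutes at 37 °C and the other buffer alone. Add PMSF to both.
2. Blot for the fusion, OmpA and SurA in those same samples. Empty-vector cells cannot substitute, because they lack the fusion that may cause the damage.
3. Divide treated signal by mock signal to obtain the fraction remaining for the fusion (F) and SurA (S).
4. Make the deciding comparison. If F matches S within replicate variation, report that exposure was not demonstrated. Only an F clearly below S supports display.
5. If it is clearly below, estimate the exposed fraction as 1 − F/S. Label this as rough, since the correction is unvalidated and assumes that internal fusion and SurA are lost equally. If S is low, keep the conclusion qualitative and try weaker induction or digestion on ice for 60 minutes.
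6. Stain unpermeabilized cells for myc, alongside known displayed and periplasmic controls carrying that tag. Surface signal with a dark periplasmic control confirms exposure. Negative staining alone might mean that the tag is hidden.
7. Look for elongated cells by phase contrast, since growth curves can miss stress.

If the cells stain but the fusion survives digestion, consider whether the folded nanobody resists the protease. If it might be released, blot the medium too. Your strong expression does not tell you where the nanobody is.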